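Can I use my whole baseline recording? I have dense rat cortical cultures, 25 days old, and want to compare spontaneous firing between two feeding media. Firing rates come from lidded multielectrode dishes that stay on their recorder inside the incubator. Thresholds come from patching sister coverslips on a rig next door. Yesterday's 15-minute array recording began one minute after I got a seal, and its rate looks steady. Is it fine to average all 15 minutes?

Sealing a pipette onto a cultured neuron can send a calcium wave through physically connected neighbors, raising their excitability for minutes. That is why recordings near a fresh seal should be postponed by 5 to 10 minutes, preferably 10, however stable the input resistance looks.

Your seal, though, was on a different culture in another room. No pipette approached the neurons on the array, so its timing is irrelevant to them. Use the full recording, divide each spike count by 900 seconds, and compare the media as usual, with independent cultures as replicates.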